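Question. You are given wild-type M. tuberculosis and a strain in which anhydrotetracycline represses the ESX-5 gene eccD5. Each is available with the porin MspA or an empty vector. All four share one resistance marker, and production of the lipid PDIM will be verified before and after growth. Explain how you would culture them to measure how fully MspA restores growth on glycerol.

Model answer. Loss of PDIM could mimic rescue by increasing permeability, but the planned checks would reveal it.

The choice of medium matters because one strain combines a leakier barrier with a physiological defect. Together, these can make normally harmless ingredients inhibitory. In standard 7H9, MspA probably admits metals that the conditional strain cannot detoxify, so full rescue would be misreported as partial. This strain can lag even unrepressed, whereas wild type with MspA is unaffected.

Which metals matter has to be learned by experiment: copper and zinc each inhibit at their 7H9 concentrations, and iron does not. I would build the base from its components without these metals, albumin or Tween, adding 0.5% glycerol and 0.01% tyloxapol, and restoring only iron if growth were inadequate. After three days with or without 100 ng/mL anhydrotetracycline, I would wash the cells, inoculate at OD600 0.01 and replenish the drug weekly. Full rescue means that, with neither copper nor zinc added, repressed porin cells match unrepressed controls while repressed empty-vector cells remain inhibited.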